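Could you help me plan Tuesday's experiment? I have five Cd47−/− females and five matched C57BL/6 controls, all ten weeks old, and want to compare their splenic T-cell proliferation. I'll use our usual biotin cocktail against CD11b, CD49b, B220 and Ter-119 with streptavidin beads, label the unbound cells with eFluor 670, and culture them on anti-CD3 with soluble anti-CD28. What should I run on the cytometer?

Run viability, CD3, CD4, CD8 and NK1.1 on all ten preparations twice. Your cocktail cannot capture immature NK cells lacking CD49b, CD11b and B220, which are commoner in Cd47−/− spleens. They multiply during stimulation, knockout cells especially, so dye loss alone won't identify T-cell division.

On Tuesday, before labeling, compare the percentage of live singlets that are CD3−CD4−CD8−NK1.1+, and seed equal CD3+ numbers. At collection, read dye loss only in CD4+ and CD8+ cells negative for NK1.1. Evidence on the impact is sparse, so check how far this gating shifts your answer.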